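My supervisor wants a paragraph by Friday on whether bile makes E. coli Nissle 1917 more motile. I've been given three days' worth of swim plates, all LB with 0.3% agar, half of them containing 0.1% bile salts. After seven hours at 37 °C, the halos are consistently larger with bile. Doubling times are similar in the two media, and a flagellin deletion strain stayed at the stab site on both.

I can't write "more motile" yet. Even this little bile can soften the agar, and easier passage might account for all the extra distance. The deletion strain doesn't reassure me, since it could stay put in a gel that lets swimmers move faster.

My priority is to film cultures grown and held in LB with or without bile, scoring the proportion swimming and track length per second. That tests swimming during exposure with no agar involved.

Softening has only been described qualitatively, so I need to check our bottle. I'll pour sterile bile plates at 0.30, 0.35, 0.40 and 0.45% agar and compare timed bead sinking against plain 0.30% at 37 °C. Then I'll repeat the assay at the closest firmness, plus flanking concentrations in both media, and plot expansion rate against firmness. One shared curve would leave softening as a possible explanation.

I'll also put gently washed, bile-grown cells beside untreated ones on plain plates and measure early. Finding nothing there might only mean they recovered.

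Friday's draft will describe wider spreading and leave the cause open.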